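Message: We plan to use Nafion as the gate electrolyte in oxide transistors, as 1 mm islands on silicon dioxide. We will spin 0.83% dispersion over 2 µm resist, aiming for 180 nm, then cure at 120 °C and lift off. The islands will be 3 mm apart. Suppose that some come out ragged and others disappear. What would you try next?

Reply: I would look first at how your stencil compares with the coating before the solvent leaves. A film made from a few solids in a lot of liquid can bury a stencil that seems amply tall afterwards. By the time the top is uncovered, the material has probably lost the ability to flow apart, so removing the unwanted portion tugs on everything else.

Your mixture is around 0.3% Nafion by volume, making 180 nm equivalent to some 60 µm of liquid, thirty times the height of your resist. Ragged islands could be where a continuous film ripped, and absent ones where it held together and carried them off. It would be easy to spend weeks on surface treatments while leaving that connection intact.

Try 15–20 µm of a resist such as AZ 4620 next. Wells about a hundred times deeper than the finished film help each island dry apart from the rest. The evidence is modest, coming from one laboratory's millimetre-scale devices, so begin with a single chip. Keep your dispersion, spin it for 3–10 seconds at 750–1000 rpm, and give it 20 minutes at 120 °C in a convection oven. Find a solvent, soak time and agitation that remove the baked resist, then count the islands and profile their height and rims. If film still spans the walls, dilute further or spin faster while keeping the deep wells.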